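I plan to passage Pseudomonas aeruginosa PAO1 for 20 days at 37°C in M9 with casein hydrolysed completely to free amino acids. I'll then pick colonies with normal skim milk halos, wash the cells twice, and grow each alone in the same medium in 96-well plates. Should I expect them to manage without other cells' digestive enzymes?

Carried-over enzyme is the obvious objection, but picking and washing remove it. A subtler issue is predicting independence from a sign that digestion has begun. Such signs mislead when a necessary later operation can fail unseen, much as the actin cones that separate fly sperm can travel normally without enclosing each cell in membrane. On intact casein, rpoS mutants produce good halos yet grow poorly alone, because they depend on other cells' secreted aminopeptidase to finish the digestion. People working on that medium screen them out by their inability to use N-acetyl-L-glutamate for nitrogen.

For that dependence to exist, though, there must be peptides left to digest. Your medium supplies free amino acids, so neither the halo-forming protease nor the aminopeptidase stands between a cell and its food. Even an rpoS mutant would have no digestive help to borrow.

Expect your isolates to manage without their neighbours' enzymes, and pick and grow them as planned.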